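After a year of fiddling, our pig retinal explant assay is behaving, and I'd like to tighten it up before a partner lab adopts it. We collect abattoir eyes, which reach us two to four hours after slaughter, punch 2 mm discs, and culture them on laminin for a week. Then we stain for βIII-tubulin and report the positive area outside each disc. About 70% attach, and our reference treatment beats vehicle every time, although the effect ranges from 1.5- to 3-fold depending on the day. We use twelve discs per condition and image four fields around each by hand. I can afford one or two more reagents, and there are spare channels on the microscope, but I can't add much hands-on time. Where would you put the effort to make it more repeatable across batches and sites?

I'd put most of the effort into imaging, since hand-picked fields transfer poorly between labs.

1. Tile each whole disc and its outgrowth at 4x or 5x, and share one calibrated macro. Without a motorized stage, use four fixed compass positions.
2. Add DAPI to define the disc edge and flag migrating cells, and GFAP because migrating glia can express βIII-tubulin and inflate area. Ischemia can increase this, though postmortem delay may not, so check both conditions across a few batches. If glia contribute negligibly, keep area. Otherwise, count thin, GFAP-negative axons crossing a ring 200 µm out, including those running along glia. RBPMS is a useful later purchase for checking ganglion cell survival.
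3. Transport eyes on ice, record postmortem time, and punch at a fixed position relative to the visual streak.
4. Spread each eye across conditions, treat animals as replicates, and report results against same-day vehicle and reference, with attachment scored separately.
5. Share laminin and supplement lots, and set acceptance limits from your historical runs.

Before handover, swap stained plates, then culture one split batch at both sites to separate imaging differences from culture differences.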